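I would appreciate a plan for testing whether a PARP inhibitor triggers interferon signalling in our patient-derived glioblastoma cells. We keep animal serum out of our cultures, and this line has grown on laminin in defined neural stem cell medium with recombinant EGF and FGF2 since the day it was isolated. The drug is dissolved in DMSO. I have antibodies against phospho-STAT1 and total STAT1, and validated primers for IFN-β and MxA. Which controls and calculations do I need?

Keep your usual medium and compare the drug with matched DMSO. Laboratories that avoid animal serum sometimes use human platelet lysate, which can itself stimulate this pathway and leave control wells active. In that situation I would adapt cells to fetal bovine serum and compare baselines first. Your line has only known defined medium, so that source of stimulation is absent. Adding serum could also differentiate your cells.

1. Prepare three independent cultures at similar passage numbers. Seed them at equal density, leaving enough room for three days of growth, and use one batch of medium throughout.
2. Choose three or four drug concentrations that leave most cells viable. Bring every well, including the vehicle, to the same DMSO concentration, preferably 0.1% or less.
3. Include a short treatment with IFN-β as a positive control for STAT1 phosphorylation and a longer one for MxA. Add transfected poly(I:C), with a reagent-only control, to show that the cells can induce IFN-β themselves.
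4. Collect protein and RNA at 24, 48 and 72 hours, because responses to DNA damage can develop slowly. Harvest vehicle wells and measure viability each time.
5. Lyse the protein samples with phosphatase inhibitors, then blot phospho-STAT1, total STAT1 and a loading control. Show both STAT1 signals, since interferon can increase the total protein too.
6. Treat the RNA with DNase and run qPCR. Subtract a stable reference gene's Ct from each target Ct to obtain ΔCt. Subtract the same day's vehicle ΔCt to obtain ΔΔCt, and report 2^(−ΔΔCt).
7. Test differences on the ΔCt scale, counting each culture as one replicate.

A reproducible rise in phospho-STAT1 and both transcripts supports induction by the drug. If they stay flat while the positive controls work, report no detectable induction at those doses and times.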